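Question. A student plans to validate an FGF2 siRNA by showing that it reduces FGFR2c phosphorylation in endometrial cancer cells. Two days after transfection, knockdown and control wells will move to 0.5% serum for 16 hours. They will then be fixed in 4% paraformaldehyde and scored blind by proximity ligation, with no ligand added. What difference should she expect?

Model answer. Both groups undergo a long deprivation before the comparison is made. Living cells respond to preparatory steps, so even a control may no longer represent the original culture. Immunologists meet this in the membrane surrounding the mouse brain: digesting it before stimulating its T cells reportedly leaves fewer alive, possibly because digestion weakens them.

Here the preparation may do the siRNA's job in every well. If control cells have already lost most of their FGF2, knockdown has little left to remove. She could see two similarly low signals and reject a good reagent.

She should therefore be prepared for little difference. Overnight starvation can mask autocrine FGFR2c activation, probably by suppressing endogenous FGF2. Adding FGF2 as a positive control would not expose this, because the receptor stays responsive. The outcome is uncertain, since reports from other cell types include loops that continue without serum.

To find out, she should compare siRNA and control in fresh 10% serum, run the 0.5% pair in parallel, and stain all four groups for FGF2. If the siRNA interrupts a real loop, both ligand and spots per nucleus should fall in full serum. She can rely on the starved pair only if its control cells retain their FGF2.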